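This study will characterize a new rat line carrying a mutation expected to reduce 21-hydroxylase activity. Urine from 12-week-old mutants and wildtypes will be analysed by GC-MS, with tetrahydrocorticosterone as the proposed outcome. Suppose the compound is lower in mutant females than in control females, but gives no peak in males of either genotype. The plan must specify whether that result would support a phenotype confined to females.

Such a result will be treated as uninformative about males, because a compound undetectable in controls cannot show a decrease.

This failure is known in a mouse model of partial 21-hydroxylase deficiency, where its cause is unresolved. In those mice, a tetrahydroprogesterone bearing three additional hydroxyl groups rises in mutants of both sexes. For rats, the failure is a risk and that metabolite is only a first candidate.

Before fixing the outcome, we will collect 24-hour urine from three or four rats per sex and genotype at 12 weeks and store it at −80 °C. Full-scan GC-MS will cover the candidate, pregnanediol isomers, 11-oxo-pregnanediol and tetrahydrocorticosterone. Signals will be divided by creatinine and compared within sex. Tetrahydrocorticosterone will be excluded for any sex in which wildtypes lack it.

A conventional metabolite will be selected if it has an authentic standard and discriminates equally well. If only the candidate succeeds, we will report its identity as tentative and validate it in new rats. If none succeeds, we will measure plasma progesterone before drawing any conclusion about males.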